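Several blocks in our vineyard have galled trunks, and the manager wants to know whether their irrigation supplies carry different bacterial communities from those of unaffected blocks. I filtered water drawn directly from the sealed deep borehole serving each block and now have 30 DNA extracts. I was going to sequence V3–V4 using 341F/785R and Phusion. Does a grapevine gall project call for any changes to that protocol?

Your protocol suits these samples. Changes become necessary when DNA is extracted from the vine itself, because chloroplast genes then swamp the bacterial signal. In that setting, you would end the reverse primer on a chloroplast mismatch and keep it from being proofread away, using either a terminal phosphorothioate linkage or Taq. Labs have had mixed success, so run a pilot if you later add trunk tissue.

Your water came straight from sealed, dark boreholes and never touched the vines. It has no appreciable source of chloroplasts. The altered primer could also miss some Chloroflexi and Planctomycetes, both of which occur in groundwater.

Amplify with 341F/785R and Phusion as planned. Carry a blank filter, a no-template control and a mock community through the work, since groundwater often yields little DNA. Purify, pool evenly and sequence, then check the taxonomy table for contaminants and stray organelle reads as usual. When comparing affected and unaffected blocks, treat each borehole as the independent unit, with repeat filters as subsamples.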